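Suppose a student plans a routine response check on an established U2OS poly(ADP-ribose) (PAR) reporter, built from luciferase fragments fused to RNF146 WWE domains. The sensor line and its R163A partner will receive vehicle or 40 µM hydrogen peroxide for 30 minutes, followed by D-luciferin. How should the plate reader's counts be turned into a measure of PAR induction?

PAR recruits the WWE domains, bringing the luciferase fragments together to produce light. Counts also depend on each line's baseline brightness, which cancels in a ratio:

Fold response = treated luminescence / vehicle luminescence.

That ratio can understate the response when U2OS cells receive more than about 50 µM peroxide for 30 minutes, as the signal is then suppressed. The planned 40 µM lies within the rising range, so the ordinary calculation applies. Run the plate as planned, calculate each line's ratio, and read a sensor rise with a flat R163A partner as PAR induction.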